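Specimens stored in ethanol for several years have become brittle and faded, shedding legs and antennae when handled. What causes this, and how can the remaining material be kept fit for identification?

The brittleness is most likely dehydration. Strong ethanol, particularly 95% or above, stiffens muscles and joint membranes until they snap. Fading comes from pigments dissolving and from light, and cannot be reversed. If specimens are soft and falling apart instead, the alcohol has probably weakened through evaporation and allowed decay. An alcohol hydrometer will tell you which, and weak or discoloured fluid should be replaced.

For identification, move the material into 70 to 80% ethanol with about 5% glycerol, which helps flexibility and protects against drying out. Try a few expendable specimens first, allowing several days. If you may want DNA, first put a leg from each in 95% or stronger ethanol in the freezer. Very stiff specimens can be stepped down through 50% and 30% ethanol, about an hour each, then examined and stepped back up.

Keep them submerged under the microscope, and move them with a wide pipette or soft brush. Photograph diagnostic features first, and keep detached parts in a microvial with their specimen. Badly damaged ones can often still be identified from genitalia or slide mounts, or by barcoding.

Store everything cool and dark in full, tightly sealed vials, checking levels yearly. Small tubes plugged and placed in a larger jar of ethanol reduce both evaporation and the sloshing that knocks legs off.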